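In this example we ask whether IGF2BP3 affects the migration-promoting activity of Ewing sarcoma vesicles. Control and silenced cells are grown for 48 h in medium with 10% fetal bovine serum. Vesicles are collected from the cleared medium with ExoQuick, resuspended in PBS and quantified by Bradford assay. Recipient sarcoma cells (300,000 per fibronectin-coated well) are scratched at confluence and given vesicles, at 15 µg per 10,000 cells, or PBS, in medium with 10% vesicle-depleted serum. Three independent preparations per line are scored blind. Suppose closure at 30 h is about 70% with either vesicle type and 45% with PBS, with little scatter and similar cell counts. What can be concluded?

I first need to know what the Bradford assay is measuring. Dosing by protein makes sense for purified vesicles, where protein tracks the material the cells released. ExoQuick, however, is a polymer precipitant suited to recovering vesicles from fluids, and it gives a cell-derived preparation only if the medium contributes little. Here the collection medium contains 10% ordinary serum, so bovine vesicles, lipoproteins and proteins will precipitate too, probably dominating both pellets.

The dose comes to 450 µg per well, which I suspect is largely the same serum material plus residual polymer in both arms. PBS controls for neither, and using depleted serum on the recipients does not remove what I add. That background could plausibly supply the whole 25-point gain while hiding a real difference between the sarcoma vesicles. Similar cell counts argue against proliferation, but say nothing about this.

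I can conclude only that both precipitates increase closure similarly. I cannot attribute that to sarcoma vesicles or say that IGF2BP3 is irrelevant to their activity. I would process cell-free medium identically, expecting it may reproduce much of the gain, then collect in depleted or serum-free medium, purify by size exclusion and compare a range of particle-matched doses.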